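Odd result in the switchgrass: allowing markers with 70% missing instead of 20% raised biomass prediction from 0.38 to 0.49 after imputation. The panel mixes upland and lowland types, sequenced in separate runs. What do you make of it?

I suspect much of the gain comes from predicting ecotype more sharply. Lowland types generally outyield upland ones, and a marker with 70% missing may be nearly absent from one group, through either the sequencing run or restriction site differences if this is GBS. Imputation can turn that pattern into a group label.

The gain could still be real, though. Relaxed filters often help by adding coverage, and your stricter set may already separate the ecotypes well.

The quickest check is to take your existing held-out predictions and calculate accuracy within each ecotype for both marker sets. Also see what ecotype alone predicts. If the advantage vanishes within groups, it won't help you choose among plants of the same type. If it persists over about 20 repeated, matched splits, keep the extra markers.

For the next run, fit ecotype as a fixed effect, filter and impute within each group, and compare limits of 20%, 50% and 70%. Check ploidy too, as lowlands are generally tetraploid while uplands include octoploids, which affects genotype calling. If the results stay ambiguous, use markers reasonably well called in both runs.

Because run and ecotype are confounded, these data can't cleanly separate them. Resequencing 10 to 20 of each type together would show which differences are technical.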